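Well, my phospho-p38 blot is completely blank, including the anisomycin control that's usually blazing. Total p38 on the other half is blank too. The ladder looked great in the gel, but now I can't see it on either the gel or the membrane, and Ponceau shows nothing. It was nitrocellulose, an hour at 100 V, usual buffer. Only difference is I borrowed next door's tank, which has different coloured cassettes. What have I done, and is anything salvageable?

You almost certainly transferred backwards, sending the proteins and ladder into the filter paper and buffer. That blot is lost, though you can Coomassie the gel to see whether anything remains.

1. Rerun leftover lysate, including the anisomycin control. Your antibodies aren't implicated.
2. Ignore the cassette colours and trace the electrodes. The gel goes towards negative and the membrane towards positive. Check the leads at the power supply too.
3. Keep your usual hour at 100 V, with an ice pack. If sample is scarce, put nitrocellulose on both sides of the gel to catch protein either way.
4. Stain with Ponceau before blocking.

If there's no lysate left, you'll need to treat fresh cells. Test the tank with a ladder-only gel while they grow.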